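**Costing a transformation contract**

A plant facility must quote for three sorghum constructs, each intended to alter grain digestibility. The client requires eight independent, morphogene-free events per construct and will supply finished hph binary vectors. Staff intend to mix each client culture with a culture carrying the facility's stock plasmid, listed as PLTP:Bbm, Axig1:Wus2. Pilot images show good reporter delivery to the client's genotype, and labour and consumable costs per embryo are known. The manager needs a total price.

The telling detail is Axig1 in front of Wus2 on a plasmid delivered separately from the trait. Saleable plants must grow from cells that lack this plasmid and rely on WUS protein from their neighbours. Axig1 supplies enough for the producing cell, but can be too weak to recruit others, and strong Bbm expression does not appear to compensate. The facility could therefore spend its entire budget and deliver nothing. The pilot images offer no protection, since they measure only delivery.

The quote should first provide for a plasmid with the strong maize PLTP promoter on both genes. It should then cover these operations.

1. Prepare both cultures in thymidine-auxotrophic LBA4404 containing an accessory virulence plasmid, at OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet.
2. Combine trait and morphogene suspensions 9:1. Treat embryos of 1.5–2 mm for five minutes, alongside single-culture controls.
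3. Allow seven days of dark co-cultivation at 24°C and seven days of rest.
4. Raise shoots on maturation medium with 20 mg/L hygromycin, then omit selection for rooting.
5. Genotype for trait, marker and morphogenes. Budget for rejecting up to about a fifth of plants as escapes, and up to half the remainder as morphogene carriers.
6. Resolve shoots from a shared embryo by adaptor-ligation PCR of T-DNA junctions, using wild-type DNA to identify background. Only distinct events fulfil the contract.

The embryo requirement is events ordered, divided by usable events per embryo, multiplied by a margin. Here, 24 ÷ 0.10 × 2 gives 480 embryos, or 160 per construct. Multiply by the unit cost, then add controls, genotyping and the new plasmid.

Both the promoter explanation and the planning rate rest on narrow evidence, and other traits or genotypes may perform worse. The price should remain provisional until an initial batch establishes the local rate.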